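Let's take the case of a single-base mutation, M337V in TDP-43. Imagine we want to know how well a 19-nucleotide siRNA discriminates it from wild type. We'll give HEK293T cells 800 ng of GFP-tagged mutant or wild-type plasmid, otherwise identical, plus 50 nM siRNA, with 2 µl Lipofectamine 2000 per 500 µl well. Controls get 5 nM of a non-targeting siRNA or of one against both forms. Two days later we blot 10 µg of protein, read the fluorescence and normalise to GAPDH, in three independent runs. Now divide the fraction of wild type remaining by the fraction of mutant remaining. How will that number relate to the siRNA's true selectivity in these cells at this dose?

The test and control transfections carry different amounts of nucleic acid. In 500 µl, 50 nM siRNA is 25 pmol, or roughly 330 ng, compared with about 33 ng in the controls. Alongside 800 ng of plasmid, this raises the load on the same 2 µl of lipid by about a third. Plasmid delivery could plausibly fall, and the resulting loss of protein would look like silencing. GAPDH would not correct for it.

However, the two plasmids differ by one base and receive the same siRNA at the same dose, so their delivery should fall by the same factor. If the true fractions remaining were 0.8 for wild type and 0.2 for mutant, a 30% delivery penalty would give 0.56 and 0.14. The ratio is four in both cases. Any general suppression of expression by the higher dose cancels in the same way. Distorting the ratio would require an allele-specific delivery effect, for which there is no plausible basis here. Differences in baseline expression are likewise removed by comparing each construct with its own control.

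A second concern is the measurement floor. If the mutant band approaches background, small subtraction errors produce large changes in the ratio. Fluorescent blotting has a broad linear range, so this should matter only with nearly complete knockdown, which would be apparent on the blot. The GFP tag also separates the measured protein from endogenous TDP-43.

The number should therefore be a fair estimate of the siRNA's selectivity for these constructs in HEK293T cells at 50 nM and 48 hours, with one meaning no discrimination and larger values meaning preferential silencing of the mutant. The individual fractions may overstate knockdown, so a claim about how completely wild type is spared would need a 50 nM non-targeting control. Their ratio stands without it.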